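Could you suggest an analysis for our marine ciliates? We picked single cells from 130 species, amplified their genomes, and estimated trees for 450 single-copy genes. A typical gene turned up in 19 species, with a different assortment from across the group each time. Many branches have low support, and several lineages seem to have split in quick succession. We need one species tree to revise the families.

Your genes lack about 85% of species, in scattered fashion. Hybrid weighted ASTRAL beats ASTRAL-III at 20–60% missing but can lose at 80%, even with noisy trees. Give your original, uncollapsed gene trees to Asteroid, unweighted ASTER and ASTRAL-III, and flag conflicting families. Asteroid is usually the most accurate of these, while ASTRAL-III can become unreliable above 90% missing. Had genes been confined to clades, I would suggest support-weighted ASTRID. Evidence for the reversal is narrow, so test close calls by simulating genes with your own gaps.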